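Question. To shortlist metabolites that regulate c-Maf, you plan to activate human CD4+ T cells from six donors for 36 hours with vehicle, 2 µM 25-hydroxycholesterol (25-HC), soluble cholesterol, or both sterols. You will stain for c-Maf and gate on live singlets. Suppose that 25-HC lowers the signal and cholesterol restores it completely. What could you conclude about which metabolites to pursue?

Model answer. Dead cells could distort the staining, but the live gate excludes them. The weaker point is that an inhibitor and a pathway's product share a well, with only a distant outcome measured. An added product can restore an outcome by replacing what is missing or by undoing the inhibition. If it does the latter, everything else the pathway makes may return too.

Here it is tempting to assume that synthesis stays off, since feedback predicts that both sterols will repress it. We would then credit cholesterol and strike every intermediate off the list, possibly including the one that matters.

In these cells at 36 hours, however, soluble cholesterol restores the SREBP-2 target transcripts that 25-HC represses, for unknown reasons. Even complete rescue therefore shows only that cholesterol counteracts 25-HC. Before shortening the list, measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR in all four conditions, relative to each donor's vehicle. If they stay low with both sterols while c-Maf recovers, cholesterol probably bypasses the block. If they rise, cholesterol supply, resumed synthesis and neutralisation of 25-HC remain indistinguishable, and the intermediates must stay on the list.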